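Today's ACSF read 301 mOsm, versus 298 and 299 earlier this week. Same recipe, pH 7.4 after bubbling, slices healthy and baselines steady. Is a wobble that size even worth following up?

No, that's normal. A spread of 3 mOsm is about 1%, which is within ordinary osmometer repeatability plus the small differences in making up each batch. With the right pH, healthy slices and steady baselines, go ahead and use it.

Keep logging the readings, and follow up if a batch lands about 10 mOsm from your usual value or the numbers creep one way over a couple of weeks. In that case, rerun the sample alongside a 290 mOsm standard. Recalibrate if the standard is off, and remake the ACSF if only the sample is.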